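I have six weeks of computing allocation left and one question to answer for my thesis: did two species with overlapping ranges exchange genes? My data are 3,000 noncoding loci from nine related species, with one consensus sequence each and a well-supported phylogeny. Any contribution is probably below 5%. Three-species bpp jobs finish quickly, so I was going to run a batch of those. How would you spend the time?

Put the nine-species analysis in the queue first, and use small jobs to fill the wait. For weak introgression inferred from single sequences, a whole batch of triplets can agree and still be contradicted when species or other gene-flow events are added.

Fix the tree, divide the loci randomly in two, and time a pilot, expecting days per run. Search for major exchanges elsewhere, remembering ancestral branches and sister pairs. Then run your triplets alongside roughly five-species sets containing the lineages involved. Every intermediate and full set needs two fits, one with those exchanges and one without.

Score each direction using a uniform prior on the introgression probability φ. The Bayes factor is approximately 0.01 divided by the posterior fraction with φ below 0.01. Recheck with 0.001 in both places. Above 100 means support, and 0.01 or below means rejection.

Your thesis should tabulate all fits and assert gene flow only if support survives them all. Mixed verdicts mean unresolved. Evidence here is limited, and does not establish that the full run wins.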